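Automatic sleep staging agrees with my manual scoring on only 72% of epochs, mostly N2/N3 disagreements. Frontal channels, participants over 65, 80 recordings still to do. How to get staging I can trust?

I'd use automatic staging as a first pass, recalibrate its N2/N3 decision, and review the doubtful epochs by hand. The likeliest problem is amplitude. Slow waves shrink with age, so many epochs sit near the N3 threshold of 20% occupied by 0.5 to 2 Hz waves exceeding 75 µV peak to peak. Human scorers struggle here too, and agree only about 80 to 85% overall.

Start with a confusion matrix for each recording. If disagreements run mostly one way, you have a correctable bias. If they run both ways, borderline epochs or inconsistent manual scoring are more likely, so use amplitude gridlines and have a colleague blindly score three to five nights. If a few recordings dominate, look for sweat artifact or a poor reference. Check the montage too, because the rule assumes a derivation such as F4-M1, and referencing one frontal site to another cancels much of the slow wave. Score with a 0.3 Hz high-pass filter, and give the software the units and preprocessing it expects.

Next, build a reference set of about ten nights, settling disputed stretches with your colleague. Try U-Sleep and YASA, supplying EOG if available, since changing models may be enough. If bias remains, tune the N3 probability threshold on six nights and test on the other four. Alternatively, pool N2 and N3, then divide them using a slow wave detector that applies the 20% rule. Aim for agreement close to that between you and your colleague, with little bias in N3 minutes.

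Then freeze the settings and run the 80, reviewing artifacts and epochs with confidence below about 0.7. Fully score every tenth recording to catch confident mistakes.

If the boundary stays unreliable, combine N2 and N3 and report slow wave activity continuously. That often suits older sleepers better anyway, so if your question doesn't need N3 minutes, I'd go straight there.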